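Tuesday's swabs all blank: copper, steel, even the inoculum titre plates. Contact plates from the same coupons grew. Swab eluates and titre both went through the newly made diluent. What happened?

The new diluent almost certainly killed the cells. It's the step all the blanks share, and the contact plates show the inoculum was alive. Suspect a wrong or undiluted stock, the wrong pH, or disinfectant left in the bottle.

Check its pH and the preparation record, then remake it in clean glassware or use bought sterile PBS. To confirm, hold the same dilute culture in suspect and trusted diluent for as long as Tuesday's samples sat, then plate about 100 CFU from each.

Plate onto both Tuesday's agar and a trusted batch, since the contact plates were poured separately and bad agar is the other candidate. If everything grows, recheck the dilution arithmetic.

Tuesday's swab results are void, so repeat the run once the replacement passes.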